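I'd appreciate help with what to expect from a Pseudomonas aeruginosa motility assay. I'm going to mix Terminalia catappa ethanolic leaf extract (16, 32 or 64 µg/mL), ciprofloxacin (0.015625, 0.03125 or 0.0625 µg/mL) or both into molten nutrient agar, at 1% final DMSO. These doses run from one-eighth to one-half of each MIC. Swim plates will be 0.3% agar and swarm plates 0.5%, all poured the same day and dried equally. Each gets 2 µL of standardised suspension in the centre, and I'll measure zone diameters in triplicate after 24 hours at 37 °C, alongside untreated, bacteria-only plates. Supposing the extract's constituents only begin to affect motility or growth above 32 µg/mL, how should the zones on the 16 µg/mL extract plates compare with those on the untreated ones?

Your extract first passes from DMSO into molten agar, where heat may degrade some constituents and tannins may bind peptides or precipitate. Those losses lower the free concentration, so they can't make an inactive dose active. Drying concentrates what remains, but the plate would have to lose over half its water to take 16 µg/mL above 32 µg/mL. Ordinary drying comes nowhere close, and thorough mixing prevents local excesses.

The DMSO largely stays in the agar, and your untreated plates lack it. It can affect Pseudomonas growth and motility, but substantial inhibition generally takes concentrations of a few percent or more. At 1%, I would expect any shift to be small beside normal plate variation, especially for swarming. It also dilutes the agar negligibly, from 0.300% to about 0.297%.

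The bacteria then grow and spread from the drop, and the diameter you record reflects both processes. By your assumption the extract affects neither at this dose, while matched inocula and drying take care of the main physical influences. On swim plates, some cells can remain on the surface, so deliver the inoculum into the agar at a consistent depth.

The 16 µg/mL plates should therefore give about the same swim and swarm diameters as their untreated counterparts, with more scatter in swarming. A 1% DMSO plate is the cleaner reference for attributing small reductions at higher doses, but I would expect it to look much like the untreated plates too.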